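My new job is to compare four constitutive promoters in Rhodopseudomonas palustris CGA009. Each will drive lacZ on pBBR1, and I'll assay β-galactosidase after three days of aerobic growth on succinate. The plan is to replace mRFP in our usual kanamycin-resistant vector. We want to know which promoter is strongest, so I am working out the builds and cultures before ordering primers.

The marker has to change along with the reporter. In aerobic CGA009, kanamycin holds pBBR1-mRFP as well as gentamicin does, but with lacZ it leaves less than one plasmid per chromosome. The flasks still grow, so I could mistake a scarce plasmid for a weak promoter. Slow, incomplete killing might let plasmid-free cells linger, but my choice doesn't depend on that explanation.

First, I'll build all four fusions with a gentamicin marker and verify them. I'll select CGA009 with 300 µg/mL gentamicin sulfate, which gives pBBR1-lacZ several or more copies per chromosome and severalfold more signal than kanamycin at the same dose. Ampicillin doesn't tempt me. It stops wild type sooner, yet leaves more pBBR1-mRFP cells dark.

Second, because these promoter fusions are new constructs, I'll grow three independent transformants of each in the real medium, with the real shaking, for all three days. Wild type without antibiotic will be my negative control, and gentamicin-marked pBBR1-mRFP will be my maintenance reference.

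Third, I'll split each harvest between the enzyme assay and a total DNA extraction. A plasmid miniprep would discard the chromosome that I need as a denominator.

Fourth, I'll run qPCR for the marker and chromosomal dxs, convert each to copies with its standard curve, and divide marker by dxs. Any value below one means poor maintenance, although it won't tell me why. Since I'll already be using gentamicin, I would then try integrating the fusions into the native plasmid pRPA and test again.

Finally, I'll report activity as a culture average, because a good copy number doesn't mean that every cell expresses. I'll also repeat the check on revived stocks. Once all three clones of each fusion show several copies and consistent activity, I'll rank the promoters.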